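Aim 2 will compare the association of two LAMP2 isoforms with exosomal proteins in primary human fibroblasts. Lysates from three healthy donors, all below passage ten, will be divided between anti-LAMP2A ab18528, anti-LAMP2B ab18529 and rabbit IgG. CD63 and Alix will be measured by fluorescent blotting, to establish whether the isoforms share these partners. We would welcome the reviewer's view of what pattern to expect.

Review: This design treats two antibodies against similar targets as though each sampled a separate population. If either also collects the other's target, the samples overlap before any biology is measured. The comparison is then pulled towards similarity, and an exclusive partner looks shared, with one side merely weaker.

I would expect clear CD63 and Alix bands with anti-LAMP2A, since that isoform associates with both, and faint ones with anti-LAMP2B. You would be tempted to write that LAMP2B binds the same proteins less tightly, when it might not bind them at all.

The direction comes from a known property of these reagents. The nominally LAMP2B-specific ab18529 can precipitate substantial LAMP2A, whereas ab18528 shows no apparent cross-reaction. Direct recognition is the probable explanation, though the isoforms might also associate, and the extent in fibroblasts is unknown.

Please add a LAMP2A blot of both eluates. Using unsaturated bands on the same blots, divide each partner's signal by the LAMP2A signal. Similar ratios in the two pulldowns would suggest that LAMP2A accounts for everything. As that is only a rough guide, budget for repeating the ab18529 pulldown after exon 9A knockout, with LAMP2B and both partners confirmed in the input, before calling either partner shared.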